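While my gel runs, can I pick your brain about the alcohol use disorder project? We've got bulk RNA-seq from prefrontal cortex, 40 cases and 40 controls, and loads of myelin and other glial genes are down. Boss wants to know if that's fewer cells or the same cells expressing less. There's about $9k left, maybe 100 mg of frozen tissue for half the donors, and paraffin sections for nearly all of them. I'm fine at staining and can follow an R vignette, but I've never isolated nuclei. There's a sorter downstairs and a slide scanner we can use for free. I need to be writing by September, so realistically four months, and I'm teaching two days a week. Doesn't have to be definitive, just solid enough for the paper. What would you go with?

I'd stain and count cells in the paraffin sections. That tests cell number directly, covers nearly everyone and uses skills you have. Single nucleus sequencing would stretch both your budget and your deadline.

- Spend the first month piloting OLIG2 for the oligodendrocyte lineage, ASPA or TPPP for mature cells, and SOX9 for astrocytes. Add IBA1 if microglial genes fell, and MBP for myelin. Roughly $3,000 to $5,000 should cover the study.

- Use the next two months to stain, scan and count blind in QuPath, mixing cases and controls in each batch. Measure cells per square millimetre in grey and white matter separately, adjusting for age, sex, postmortem interval and fixation time.

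- In the last month, add the densities to your expression model. Fewer cells and a shrinking diagnosis effect support cell loss. Similar counts, with tight confidence intervals, and a persistent effect support lower expression per cell. Stable OLIG2 with fewer mature cells suggests altered maturation or marker loss.

Before ordering antibodies, check the dissection records, because less white matter in the case samples could produce your myelin result. BRETIGEA scores are a useful supplement, but can't separate the two explanations alone. If counts are unchanged and time remains, PLP1 RNAscope on about ten donors per group would test expression per cell.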